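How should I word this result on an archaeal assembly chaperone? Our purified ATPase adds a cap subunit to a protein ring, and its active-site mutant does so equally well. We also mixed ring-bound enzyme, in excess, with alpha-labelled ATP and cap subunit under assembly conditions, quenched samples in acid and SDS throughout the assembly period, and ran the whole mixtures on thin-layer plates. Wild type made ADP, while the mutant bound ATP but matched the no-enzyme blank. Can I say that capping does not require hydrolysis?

Rescue by an apparently inactive ATPase can arise because the step needs no hydrolysis, or because the mutant cleaves one ATP and never releases the products. The second explanation matters when inactivity was judged from free phosphate, steady-state turnover or autophosphorylation, all of which can miss that event.

Your measurement would have caught it. Enzyme was in excess, the alpha label stays with ADP, and the quench emptied the active sites before you ran the whole sample. You also tested the working complex for as long as assembly takes, with wild type as a positive control. Your mutant thus lacks detectable single-turnover activity, and you can interpret the rescue in the ordinary way.

Show capped/(capped + uncapped) rings for no enzyme, wild type and mutant at equal concentrations, with replicate variation, and give the detection limit of the ADP measurement. Then write that ATP hydrolysis by the chaperone is not required for capping under these conditions. You need no further experiment to support that sentence.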